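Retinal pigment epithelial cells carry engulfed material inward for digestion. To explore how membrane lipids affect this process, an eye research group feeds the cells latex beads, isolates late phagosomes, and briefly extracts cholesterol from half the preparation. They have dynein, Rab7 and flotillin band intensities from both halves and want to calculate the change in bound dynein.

Every band is proportional to bead number N times protein per phagosome. With retained fractions d for dynein and r for Rab7, their control-normalized ratio is Nd/Nr = d/r.

Extracted macrophage phagosomes can keep their dynein yet shed roughly half their Rab7 and flotillin, so d/r approaches 2 without any gain. The remaining motors scatter, and transport can falter despite full retention.

To recover d, equalize N using OD600 and bead standards, then divide treated dynein by control dynein. Measure r likewise, because reports conflict and retinal cells may behave differently.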